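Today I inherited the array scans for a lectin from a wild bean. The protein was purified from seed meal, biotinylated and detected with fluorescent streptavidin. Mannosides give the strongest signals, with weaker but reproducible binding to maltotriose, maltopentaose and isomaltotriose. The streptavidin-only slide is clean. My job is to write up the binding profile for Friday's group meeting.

Do those glucose oligomers need special treatment? They would if this were a maltose-binding protein fusion, since that tag binds them and can persist on maltodextrins despite added maltose. I would then repeat the screen in maltotriose. But this lectin came straight from seeds and has no fusion partner, and the detection reagent binds nothing by itself. I will analyze the existing scans normally, subtracting background and ranking the replicate means. My summary will describe a preference for mannosides with weaker α-glucan binding.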